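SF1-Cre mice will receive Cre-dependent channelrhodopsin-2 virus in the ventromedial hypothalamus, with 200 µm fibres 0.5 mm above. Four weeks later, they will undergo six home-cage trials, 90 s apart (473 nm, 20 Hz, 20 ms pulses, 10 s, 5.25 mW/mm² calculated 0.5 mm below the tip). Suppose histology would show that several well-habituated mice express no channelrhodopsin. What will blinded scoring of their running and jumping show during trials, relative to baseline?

Without channelrhodopsin, the light has no opsin through which to drive SF1 neurons. Could it provoke running by heating the tissue instead? The stated irradiance implies roughly several milliwatts at the fibre tip, delivered at a 40% duty cycle for only 10 s. That should warm nearby tissue by a few tenths of a degree at most, with less at the target, and the heat will dissipate between trials. This is comparable to normal fluctuations in brain temperature and far too weak a stimulus to be expected to trigger escape. These habituated mice should therefore carry on with ordinary home-cage behaviour, with running at baseline levels and essentially no jumping.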